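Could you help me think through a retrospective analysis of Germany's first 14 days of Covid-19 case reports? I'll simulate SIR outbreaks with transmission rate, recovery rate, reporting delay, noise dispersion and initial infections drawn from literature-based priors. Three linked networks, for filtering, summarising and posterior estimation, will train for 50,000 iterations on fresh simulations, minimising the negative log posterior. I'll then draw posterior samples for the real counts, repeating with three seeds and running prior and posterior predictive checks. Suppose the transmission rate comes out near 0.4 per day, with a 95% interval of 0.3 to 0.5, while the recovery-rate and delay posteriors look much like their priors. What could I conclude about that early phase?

The scale of the outbreak determines what these counts can tell you. Even 100,000 infections would use only about 0.1% of Germany's susceptible population, so nothing saturates and the model is effectively an exponential. Its slope gives transmission minus recovery, while delay and initial infections trade off in setting its height. Prior-like recovery and delay posteriors are therefore expected and do not suggest failed training.

One concern is how much the transmission estimate borrows from the recovery prior. If that prior centres on roughly 0.125 per day, your result implies growth near 0.275 per day, a doubling time of about 2.5 days and a reproduction number near 3. Recovery rates of 0.1 or 0.2 would fit the same growth with transmission rates of 0.375 or 0.475. Both lie within your interval, so transmission is reasonably robust to plausible choices. The reproduction number is more sensitive, moving from about 3.8 to 2.4.

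The other concern is that reports can grow through wider testing and imported cases. A doubling of the detected fraction over the fortnight would add about 0.05 per day to apparent growth. That is plausible and could shift your estimate, but explaining all the growth would take a roughly 40-fold change. Predictive checks would not reveal a smooth change in detection. With a lag of roughly a week or more, the counts also describe infections somewhat earlier than their report dates.

You could conclude that reported cases grew rapidly, doubling roughly every two to three days, consistent with transmission of 0.3 to 0.5 per day given your SIR model, recovery prior and stable detection. Report transmission minus recovery from the joint draws as the best-determined quantity. State that these 14 days add little information about recovery or delay, so their posteriors do not independently confirm the literature values.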